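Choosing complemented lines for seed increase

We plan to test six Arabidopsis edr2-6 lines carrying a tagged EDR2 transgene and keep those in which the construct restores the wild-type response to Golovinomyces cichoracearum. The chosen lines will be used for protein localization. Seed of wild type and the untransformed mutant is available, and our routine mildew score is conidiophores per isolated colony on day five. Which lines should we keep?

Rescue can be judged only if the controls differ. After sparse inoculation, fungal growth on edr2-6 resembles that on wild type through day five, so the routine score could pass a construct that does nothing.

1. Inoculate three-week-old transgenics and both controls together at about 100 conidia/mm². Confirm the dose on agar-coated coverslips among the pots, since these show what actually landed.
2. Harvest on day seven and stain with trypan blue. This dose and day together separate the controls: expect edr2-6, which develops lesions days into the infection, to bear about a fifth of the wild-type conidiophores per leaf area.
3. Count mature conidiophores per mm², because merged colonies cannot be scored singly. Use five random 0.16 mm² fields on each of at least ten leaves per line.
4. Record dead and empty fields too. Omitting them inflates the count and could make an unrescued line seem rescued.
5. Compare every line with both controls, and increase seed from those whose counts have returned to the wild-type level.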